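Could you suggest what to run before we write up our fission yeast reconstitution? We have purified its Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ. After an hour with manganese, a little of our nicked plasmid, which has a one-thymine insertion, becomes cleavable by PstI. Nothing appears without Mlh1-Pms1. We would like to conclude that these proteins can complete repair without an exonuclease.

Uncorrected DNA can give those bands: PstI nicks the strand without the insertion, and an adjacent Mlh1-Pms1 incision across from it breaks the duplex.

First, repeat the reaction minus polymerase only, retaining Msh2-Msh6 so that incision continues. Count just the cleavage above this level as synthesis-dependent.

Second, assess mispair dependence using your equivalent of budding yeast's mispair-binding mutant, Msh2-Msh6(F337A). Don't subtract a sample lacking Msh2-Msh6, where extra polymerase δ strand displacement could inflate background. That effect varies between systems, so compare that sample with the mutant.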